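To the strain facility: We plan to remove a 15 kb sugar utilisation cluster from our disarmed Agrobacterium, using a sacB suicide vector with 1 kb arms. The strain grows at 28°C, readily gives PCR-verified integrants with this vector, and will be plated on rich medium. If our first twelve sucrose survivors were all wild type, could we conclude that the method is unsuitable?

A donor that cannot replicate does depend on its host to integrate it promptly. Some Agrobacterium strains, for reasons unknown, yield no such crossovers. Further screening is then futile, and the alternative is a replicating donor with separately coloured cassette and backbone.

That problem, however, is an absence of integrants, and your strain supplies them readily. Starting from a verified one, the second crossover can either make the deletion or restore the original sequence, often at unequal rates. Twelve wild-type colonies would not condemn the method. Keep the suicide vector, resolve your integrants on sucrose as usual, and test more survivors by PCR.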